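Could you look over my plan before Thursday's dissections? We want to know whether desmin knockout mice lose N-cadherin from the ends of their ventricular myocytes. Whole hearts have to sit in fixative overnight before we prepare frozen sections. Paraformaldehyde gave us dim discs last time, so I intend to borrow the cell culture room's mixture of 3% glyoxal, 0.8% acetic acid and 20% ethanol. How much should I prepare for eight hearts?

Prepare 200 mL, but leave out both additives: use 15 mL of 40% glyoxal plus 185 mL PBS. The acid matters most. In myocardium, that small amount can cost you roughly four-fifths of your N-cadherin signal-to-noise, leaving the discs as dim as before. Ethanol costs less but is unnecessary. Flush each left ventricle with PBS, follow with fixative, and leave the heart submerged overnight at 4°C. Published support is limited, so first compare disc contrast in spare wild-type hearts against both brief and overnight paraformaldehyde, trying each additive separately if you wish.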